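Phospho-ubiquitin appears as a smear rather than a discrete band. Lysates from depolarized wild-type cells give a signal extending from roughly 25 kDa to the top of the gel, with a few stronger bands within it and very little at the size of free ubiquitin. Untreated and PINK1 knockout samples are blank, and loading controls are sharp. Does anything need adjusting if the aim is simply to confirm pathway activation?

No, nothing needs adjusting. A smear is the expected result, because PINK1 phosphorylates Ser65 on ubiquitin attached to many different proteins, in chains of varying length. The stronger bands probably represent abundant ubiquitinated mitochondrial proteins. Little signal at the size of free ubiquitin, about 8.5 kDa, is also normal, as most of the phospho-ubiquitin you detect is conjugated.

Your blank untreated and knockout lanes show that the signal depends on both depolarization and PINK1, and the sharp loading controls argue against degradation or a gel problem.

For the figure, show the full lanes with those controls alongside. If you want numbers, measure the same molecular weight range in every lane on an unsaturated exposure, subtract background and normalize to your loading control or total protein.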